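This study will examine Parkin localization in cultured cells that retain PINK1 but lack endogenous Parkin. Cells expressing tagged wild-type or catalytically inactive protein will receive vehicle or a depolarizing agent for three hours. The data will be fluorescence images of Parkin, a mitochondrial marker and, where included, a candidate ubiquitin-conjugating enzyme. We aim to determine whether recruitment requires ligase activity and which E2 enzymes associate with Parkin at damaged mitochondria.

Most people would image C431A with whichever tag was available and look for colocalization with GFP-tagged E2s. Both readouts can mislead. GFP- or HA-tagged C431A recruits poorly because it lacks ubiquitination feedback, whereas dimeric GST or oligomeric Ash restores visible recruitment, probably because each molecule bound to phospho-ubiquitin brings others. Meanwhile, true E2 partners can remain diffuse. We will therefore treat the tag as the main experimental variable.

1. We will record each tag's oligomeric state and test wild type and C431A with both monomeric and self-associating tags. Wild type alone cannot reveal rescue. Only small or monomeric tags will inform conclusions about catalysis.
2. We will add A320R to the rescued constructs, expecting loss of phospho-ubiquitin binding to abolish recruitment.
3. We will score over 100 cells per condition in each of three experiments, including vehicle controls. Phos-tag gels will check Parkin phosphorylation.
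4. To trap E2 partners as foci, we will coexpress Ash-C431A with E2s fused to tetrameric Azami-Green. The mutation blocks transfer, while multivalency sustains binding. E2s will retain their catalytic cysteine, because loaded ubiquitin stabilizes the interaction. Transmembrane anchors will be removed to avoid distorting organelles.
5. For each cell, we will calculate green intensity overlapping the mitochondrial marker divided by total green intensity. We will compare values before and after depolarization, since some fusions are nuclear or punctate at baseline.
6. We will require enrichment above Azami-Green alone and binding-defective UBE2L3 F63R.
7. After verifying E2 loading, we will test hits with active Parkin on isolated damaged mitochondria across tenfold enzyme dilutions, because some recruited E2s support little ubiquitination.

Foci will be reported as binding rather than activation. Evidence for rescue comes from overexpression in one cell line, so step 1 will check it in ours. We will not infer normal kinetics or restored mitophagy from translocation.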